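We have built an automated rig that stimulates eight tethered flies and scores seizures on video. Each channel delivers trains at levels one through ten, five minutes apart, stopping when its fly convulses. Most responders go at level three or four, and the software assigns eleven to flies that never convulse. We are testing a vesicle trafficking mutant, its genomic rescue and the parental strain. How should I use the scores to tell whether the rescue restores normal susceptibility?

Add a second program before trusting those elevens. Your early, ineffective trains may protect flies from later ones despite the pauses, and differently in each strain, so an eleven need not mean a high threshold.

Randomly assign untested flies from all three strains to levels one through ten or seven through ten. Compare the share convulsing under each program. Fixed thresholds would give similar shares within a strain. A mutant difference, and its rescue, should appear under both before you attribute it to baseline susceptibility. Evidence for such protection is preliminary, and this checks it on your rig.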